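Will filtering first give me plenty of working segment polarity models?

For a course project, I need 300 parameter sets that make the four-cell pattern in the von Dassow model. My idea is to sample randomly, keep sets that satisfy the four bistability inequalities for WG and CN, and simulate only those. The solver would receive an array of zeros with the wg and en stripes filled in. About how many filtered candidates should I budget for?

With that array, more than 3,000, because fewer than one in ten sets passing the rules will pattern. A better start brings that to about four in ten, so you would need roughly 750. Most of the sets that can work fail when ci, ptc and their proteins begin at zero.

Write a function that rebuilds the array for each candidate. It should set EN and HH to zero and find the steady state of ci, CI, CN, ptc and PTC using that candidate's parameters. Write the result into every cell except the en cell, where those five entries stay zero. Don't skip the wg cell. The biological motivation is that embryos have ci and ptc running before en turns on.

Next, enter 1 for wg in its cell and for en and EN in the posterior neighbor. Fill in intracellular and extracellular WG at their transport and decay balance for that stripe, and leave the other entries empty.

Budget for about 750 candidates initialized this way, and keep drawing until you have your 300.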